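A Bacillus type or laboratory reference strain can show none of its species' signature lipopeptide even though it carries the gene cluster. By MALDI-TOF, B. licheniformis DSM 13 shows no lichenysin, B. pumilus DSM 27 shows no pumilacidin, and B. subtilis 168 shows no surfactin, while other strains of each species show these products. You are at risk whenever you choose a positive control, build a reference library or assign peaks from a species name or genome alone. You could mislabel a peak, troubleshoot a working extraction or discard a correctly identified culture.

In 168, the cause is its defective Sfp, the enzyme that activates the lipopeptide synthetases. In the other two, the clusters are possibly not expressed, although production could instead be too low to detect.

Annotate from measurements of your exact strain, run a confirmed producer alongside, and judge absence in the right fraction. Pumilacidins are detected mainly in cell surface extracts and only weakly in supernatants, which commonly show the siderophore bacillibactin (m/z 883.4, 905.4 and 921.4) whether or not lipopeptides are present. Surfactins and lichenysins, though closely related to pumilacidins, show up in both fractions, so the right fraction depends on the compound.

A workable method is to grow cultures at 30°C in Landy or tryptic soy medium and measure cells and supernatant separately. Vortex a loop of cells for 15 minutes in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid, then spin them down. Record spectra over m/z 400–3500 in positive reflector mode with cyano-hydroxycinnamic acid matrix, and confirm assignments by fragmentation.

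Before calling a product missing, grow your strain beside the confirmed producer and measure pellet extracts and supernatants from the same flasks at 24 and 72 hours. If the producer shows the peaks and your strain does not, record "not detected under these conditions".

This does not affect every reference strain. B. velezensis FZB42 makes surfactin, fengycin and bacillomycin D, and B. atrophaeus DSM 7264 makes surfactin, fengycin and mycosubtilin. B. amyloliquefaciens DSM 7 makes surfactin and iturin A, and its lack of fengycin matches its missing genes. For any other strain or product, treat a gene cluster as a candidate until you have chemical evidence from that strain.

If your reference strain lacks the expected peaks while the producer shows them, confirm its species by protein fingerprinting, annotate only what it shows, and use the confirmed producer as your positive control.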